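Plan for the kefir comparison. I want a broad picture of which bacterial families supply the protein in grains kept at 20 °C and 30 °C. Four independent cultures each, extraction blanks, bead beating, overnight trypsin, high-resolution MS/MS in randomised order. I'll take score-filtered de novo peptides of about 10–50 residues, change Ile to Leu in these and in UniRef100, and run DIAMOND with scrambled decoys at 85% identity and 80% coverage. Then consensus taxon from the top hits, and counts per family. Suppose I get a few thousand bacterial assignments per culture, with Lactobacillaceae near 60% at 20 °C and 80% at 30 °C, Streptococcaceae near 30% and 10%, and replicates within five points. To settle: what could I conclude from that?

I could conclude that Lactobacillaceae supply most of the identified bacterial protein at both temperatures, with a larger share at 30 °C and a correspondingly smaller one for Streptococcaceae. The 20-point shifts far exceed the five-point spread among independent cultures.

Could de novo sequencing errors produce this? Swapped residues or equal-mass substitutions usually lose the match or leave it among close relatives, and the decoys gauge chance hits. Hundreds of peptides per culture would have to switch family, preferentially at one temperature, which is implausible with identical processing and randomised runs. I would report a clear temperature effect, using the counts as approximate protein shares.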